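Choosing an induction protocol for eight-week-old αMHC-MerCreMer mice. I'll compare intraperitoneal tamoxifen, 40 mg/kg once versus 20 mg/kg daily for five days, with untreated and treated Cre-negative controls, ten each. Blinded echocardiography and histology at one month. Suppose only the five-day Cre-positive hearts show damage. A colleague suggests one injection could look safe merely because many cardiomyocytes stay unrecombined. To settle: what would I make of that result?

I picture a cardiomyocyte holding MerCreMer in its cytoplasm, bound to Hsp90. Within hours of an injection, tamoxifen and its active metabolites arrive and Cre moves into the nucleus. The drug leaves its oily depot and clears slowly, so even one dose gives the cell a day or more of nuclear Cre. Any accessible loxP pair needs to recombine only once, and the change is permanent. With daily injections, Cre stays in the nucleus for most of a week, doing little further useful work while continuing to act at cryptic sites and provoke a DNA damage response.

Could the single dose simply miss most cells? To explain away its advantage, it would have to leave a large share of the myocardium uninduced. That seems unlikely, since the driver is strongly expressed, the heart is well perfused, and 40 mg/kg is twice the daily dose in the other arm. As a rough estimate, I would expect around 70 to 90% recombination at an accessible locus. A modest shortfall could reduce injury proportionately, but would hardly abolish it. Injury plausibly keeps accumulating with exposure after recombination has levelled off.

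I also wonder what the cell still shows at one month. If it weakened during the first week and recovered, echocardiography would miss that. If many cells died, however, they would leave scars that histology would find, so the timing suits a question about lasting damage.

I would therefore take the result at face value. The five-day regimen causes damage that requires Cre, since treated Cre-negative hearts are spared, while the single injection causes no detectable lasting damage. Incomplete induction is an unlikely explanation, and I would choose 40 mg/kg once. When I introduce a floxed allele, I would confirm its deletion as usual, because loci differ in efficiency.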